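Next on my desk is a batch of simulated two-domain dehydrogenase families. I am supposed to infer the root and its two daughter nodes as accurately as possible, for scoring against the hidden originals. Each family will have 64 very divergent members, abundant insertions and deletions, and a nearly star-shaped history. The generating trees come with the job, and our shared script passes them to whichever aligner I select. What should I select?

All three targets sit at or beside the root, so that script needs changing. In families like these, the true guide tree reduces accuracy there with PAGAN and Clustal Omega, despite helping almost everywhere else. With PRANK it adds roughly ten percentage points. I'll keep the tree option on for PRANK and turn it off for the other two. MAFFT L-INS-i and E-INS-i recover such deep nodes best anyway. With two domains, I'll select E-INS-i, leave its alignment unedited and use the generating tree for the FastML reconstruction.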